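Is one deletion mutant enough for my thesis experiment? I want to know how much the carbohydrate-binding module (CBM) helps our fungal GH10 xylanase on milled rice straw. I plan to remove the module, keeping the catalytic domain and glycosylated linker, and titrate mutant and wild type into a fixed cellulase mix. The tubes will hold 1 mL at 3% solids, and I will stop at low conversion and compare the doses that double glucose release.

Best answer: You also need the bare catalytic domain. Under these conditions, a xylanase left with its linker can need roughly four times the bare domain's dose, and your comparison would credit that whole handicap to the CBM. Expect the wild type to beat both truncations, with the margin depending on which you choose. Labs report different results on this, so check with your own straw. Make all three proteins in one host and compare their molar doubling doses in replicate. If the truncations agree within error, use either. Otherwise, put both comparisons in your thesis.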